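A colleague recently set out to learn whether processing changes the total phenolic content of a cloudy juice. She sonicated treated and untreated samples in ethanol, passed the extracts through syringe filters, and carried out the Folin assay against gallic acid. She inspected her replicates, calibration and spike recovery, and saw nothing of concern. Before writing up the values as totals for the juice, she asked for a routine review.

Filtering the extract first is what nearly everyone would do, because turbidity inflates absorbance. However, anything reactive that stayed on the particles never met her reagent. Her values describe the clarified fraction and could be low by something like a quarter. Processing may change how much the particles hold, so the comparison is also in doubt. Her checks cannot settle this, since dissolved standards and spikes pass through the filter and a repeatable loss still gives close replicates.

She should move the filtration to the end. That means shaking the extract, developing the colour fully in a cloudy aliquot, and clearing it through 0.22 μm nylon just before reading at 760 nm. Calibrants and blanks need the same treatment and reaction time. Switching to a fast centrifuge would still throw the solids away.

How widely this loss occurs is uncertain, so she should assay treated and untreated extracts both ways and compute 100 × (1 − prefiltered result / postfiltered result). If that is negligible in both groups, her original numbers can stand.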